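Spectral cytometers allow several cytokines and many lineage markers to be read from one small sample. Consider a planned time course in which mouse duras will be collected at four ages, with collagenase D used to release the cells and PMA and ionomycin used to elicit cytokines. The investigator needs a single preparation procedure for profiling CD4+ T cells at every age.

Compare stimulation before and after digestion on a few matched duras before starting the series. Dura stimulated whole and then digested has substantially better overall immune viability than the customary stimulated suspension, a difference probably, though not certainly, due to the order. It arises before acquisition, so spectral detection does not remove it.

A suitable starting procedure is to culture whole dura in RPMI with 10% fetal calf serum, 10 mM HEPES, PMA (20 ng/mL), ionomycin (1 µg/mL) and monensin (1:1,000) for 4 hours at 37°C under 5% CO₂. Digestion follows for 30 minutes at 37°C, using collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) in 1 mL RPMI with 2% serum and 10 mM HEPES. Cells remaining in the culture medium are pooled with the digest. Run the reverse order alongside, with the same reagents, and include beads and unstimulated controls in both.

Absolute counts matter most, since loss of dead cells alone raises percent viability. Adopt whole stimulation for every age if it supplies more live CD4+ cells with equal or stronger cytokine signal.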